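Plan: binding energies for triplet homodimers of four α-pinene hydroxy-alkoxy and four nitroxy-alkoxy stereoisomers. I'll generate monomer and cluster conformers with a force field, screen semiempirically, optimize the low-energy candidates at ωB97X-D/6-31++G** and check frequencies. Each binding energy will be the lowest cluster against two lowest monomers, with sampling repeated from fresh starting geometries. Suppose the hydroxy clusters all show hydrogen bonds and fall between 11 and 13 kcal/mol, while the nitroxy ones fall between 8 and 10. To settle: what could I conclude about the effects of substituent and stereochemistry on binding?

The hydroxy and nitroxy ranges don't overlap, and their midpoints differ by about 3 kcal/mol. That fits the chemistry, since OH is a good hydrogen-bond donor and the nitrate group offers only weaker polar and dispersion contacts.

Could the functional favour one stereoisomer artificially? It would need to misjudge that isomer's contacts much more than those of its siblings. Within each family the atoms, groups and interaction types are the same, and ωB97X-D includes dispersion and handles hydrogen bonds reasonably, so most of the error should cancel. The remainder, roughly several tenths to 1 kcal/mol, could swap close neighbours but is unlikely to create the whole spread or reverse the families. Repeated sampling guards against missed minima.

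Conclusion: at this level of theory, the hydroxy dimers bind about 3 kcal/mol more strongly than the nitroxy dimers, consistent with hydrogen bonding. Stereochemistry has a smaller effect, up to about 2 kcal/mol within a family, with closely spaced isomers treated as tied.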